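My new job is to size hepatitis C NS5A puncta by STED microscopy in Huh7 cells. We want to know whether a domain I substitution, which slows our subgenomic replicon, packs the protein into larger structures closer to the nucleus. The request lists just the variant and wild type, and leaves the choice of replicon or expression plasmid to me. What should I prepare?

Two samples won't be enough. The variant differs from wild type in replication as well as sequence, and better resolution can't tell me which accounts for a change. Plasmids remove replication, but some NS5A mutants cluster under those conditions and not in replicons. I could end up precisely sizing something absent from replicating cells.

I need replicons slowed to the same degree by unrelated changes. I'll choose two with established RNA replication defects outside domain I, then check that their RNA and NS5A levels match my variant's when I fix the coverslips. Localization findings aren't consistent across labs, so I'll verify how these controls look in our hands.

I'll acquire random cells with fixed settings and analyze them blind. Brightness, diameter and distance from the nucleus get separate columns, and I'll compare cells with similar overall NS5A staining.

Should a control change too, I'll try another and add a plasmid comparison with wild type. A repeatable change confined to my variant would support specificity. I'm preparing four replicons for the first session.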